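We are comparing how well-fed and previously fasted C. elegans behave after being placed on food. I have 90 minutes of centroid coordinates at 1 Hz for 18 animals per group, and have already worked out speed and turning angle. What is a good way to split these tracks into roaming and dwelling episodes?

Use a hidden Markov model with Student's t emissions (five degrees of freedom), pooling covariance across states and fixing the switching probability at Δt/τ during fitting. Start at τ = 86,400 s, then vary and report it. With Gaussian emissions, one aberrant frame can force a switch and break up an episode, even after taking logs.

Turning angle is unreliable in slow animals, so substitute a reversal flag (v₁·v₂ < 0). Include speed and acceleration, each as asinh(value/noise), because their correlation helps reveal dwelling. Refit time-shuffled frames to confirm that switching largely disappears.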